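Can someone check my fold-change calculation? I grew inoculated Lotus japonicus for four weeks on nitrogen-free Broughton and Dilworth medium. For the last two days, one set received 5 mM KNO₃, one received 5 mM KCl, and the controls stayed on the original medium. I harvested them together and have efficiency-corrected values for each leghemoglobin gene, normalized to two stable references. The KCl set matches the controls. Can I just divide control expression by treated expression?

Yes, you can. That ratio understates the full response when the controls have themselves been repressed by nitrate in their feed. Even 0.5 mM, which leaves nodulation intact, can lower leghemoglobin transcripts appreciably. Your plants grew on nitrogen-free medium and your controls stayed on it, so that concern does not apply.

For each gene, divide normalized control expression by normalized expression at 5 mM KNO₃, and estimate the uncertainty from your biological replicates. Report the answer as fold repression of that transcript after two days, with no baseline correction.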